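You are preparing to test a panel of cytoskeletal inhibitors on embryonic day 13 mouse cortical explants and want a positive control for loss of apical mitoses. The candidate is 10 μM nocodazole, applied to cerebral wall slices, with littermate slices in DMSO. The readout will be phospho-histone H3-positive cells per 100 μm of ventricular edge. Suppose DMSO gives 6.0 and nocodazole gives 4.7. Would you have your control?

**1. Why is that drop insufficient?**

Nocodazole at this dose makes the apical surface of these slices about 1.2–1.3 times longer. The same number of mitoses then scores about 20% lower per 100 μm, so the control could appear to work without removing any.

**2. What should you measure and calculate?**

Because findings differ among laboratories, check for lengthening in the very sections you score. Trace the apical edge between identical anatomical landmarks in matched treated and DMSO sections, and divide treated length by DMSO length. If the edge is longer, a workable correction is to multiply the treated density by that ratio. Should yours be 1.25, 4.7 becomes about 5.9, against the unadjusted 6.0.

**3. Would the remaining gap qualify the control?**

No. The calculation covers one axis, and any spreading perpendicular to the section also removes cells from view. So small a deficit could hide an unchanged or even larger total. With those values, do not adopt this treatment as your positive control for loss of mitoses.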